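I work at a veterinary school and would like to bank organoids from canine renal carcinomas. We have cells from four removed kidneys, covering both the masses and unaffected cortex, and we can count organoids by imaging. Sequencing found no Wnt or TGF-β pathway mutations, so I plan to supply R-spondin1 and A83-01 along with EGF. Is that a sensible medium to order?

Test it first, because mutations can misrepresent what cells need. Adult human renal carcinomas also rarely mutate those pathways, yet generally grow without R-spondin1 and A83-01, which encourage competing normal epithelium. They usually do require EGF. Dogs may differ, so seed tumour and cortex cells equally in complete medium and in versions missing one supplement each. After two weeks, divide each count by its own complete medium control. Discard supplements whose removal leaves tumours near one while reducing cortex growth. Then verify the combined recipe over several passages, tracking tumour mutations.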